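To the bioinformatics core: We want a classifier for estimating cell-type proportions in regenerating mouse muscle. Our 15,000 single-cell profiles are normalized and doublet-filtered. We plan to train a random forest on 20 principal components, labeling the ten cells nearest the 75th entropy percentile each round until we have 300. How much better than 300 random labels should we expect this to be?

Reply: Your rule returns to one narrow slice of a ranking in every round. Such a rule sounds intermediate between taking the extreme and drawing by chance, but it can lose the benefits of both, since it neither reaches the hardest examples nor covers the population.

Here the hardest examples probably include scarce muscle cell types and cells near type boundaries. Random draws would put about 75 of your labels in the top entropy quartile, while your band barely enters it. That explanation is untested, but expect a worse classifier than random labeling gives, and less trustworthy proportions.

The 75th percentile is not a safe compromise. Since your doublets are already filtered, label the ten highest-entropy cells, retrain, and repeat up to 300. If a selected profile looks like an artifact, reject that cell individually and leave the selection rule alone.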